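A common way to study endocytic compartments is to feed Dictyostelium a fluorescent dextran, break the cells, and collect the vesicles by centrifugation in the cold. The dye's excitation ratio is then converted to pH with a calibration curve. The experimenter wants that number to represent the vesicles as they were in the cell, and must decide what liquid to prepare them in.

Start with a balance: acidity at measurement equals initial acidity, plus what is pumped in, minus what leaks out. In a living cell, pumping offsets leakage. On ice without ATP, pumping is negligible, so only the loss remains.

Protons cannot keep leaving unless charge is balanced, and incoming potassium or sodium probably provides that balance. A cytosol-like KCl medium can therefore run the gradient down. Alkalinization, along with aggregation, can appear above approximately 25 mM monovalent ions.

Removing salt also removes osmotic support, so an uncharged solute must replace it, namely 210 mM sucrose. Including 6 mM K₂SO₄ and 6 mM NaCl gives 2 × 6 + 6 = 18 mM potassium and sodium. Little room remains for KOH, so the 20 mM HEPES is titrated to pH 7.3 with Tris. Add 1 mM each of MgCl₂ and fresh dithiothreitol.

Because later ATP may not recover lost acidity, use this medium throughout and measure promptly. The threshold itself is empirical, and laboratories disagree about the effect. Test it by substituting salt for sucrose at constant osmolarity while following pH and aggregation.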